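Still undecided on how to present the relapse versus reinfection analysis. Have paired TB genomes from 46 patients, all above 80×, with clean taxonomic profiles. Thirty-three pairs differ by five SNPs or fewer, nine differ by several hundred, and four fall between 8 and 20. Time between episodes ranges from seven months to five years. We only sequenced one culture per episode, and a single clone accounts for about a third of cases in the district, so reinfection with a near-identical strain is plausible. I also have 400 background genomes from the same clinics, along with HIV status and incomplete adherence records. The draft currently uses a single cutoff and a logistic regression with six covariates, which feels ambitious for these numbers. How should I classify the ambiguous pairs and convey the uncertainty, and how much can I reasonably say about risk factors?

I'd report 33 probable relapses, nine reinfections and four indeterminate pairs, and keep risk factors descriptive. Nine events cannot support six covariates.

- Review the four pairs' reads, masking repeats and checking for clustered SNPs and minority alleles. At roughly 0.5 SNPs per genome per year, even five years makes 8 to 20 high, although unsampled diversity in the first episode could explain it.
- Build a tree with the 400 background genomes. A second isolate nested among other patients' isolates favours reinfection, while private SNPs shared by the pair favour relapse. Apply this to the 33 too, flagging unresolved pairs within the dominant clone.
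- Plot SNP distance against interval, coloured by clone membership, beside the distribution of between-patient distances. The proportion of those within five SNPs indicates how often reinfection could pass as relapse.
- Report reinfection as 9/46 (20%, 95% CI about 11 to 33%), rising to 13/46 (28%) with the indeterminates. Repeat at cutoffs of 10 and 12, and excluding the dominant clone.

For HIV, give counts and an exact odds ratio with its interval, labelled exploratory. Describe adherence and its missingness without modelling it. These comparisons concern the type of recurrence, not the risk of recurring.

State that one culture per episode can also make relapse from a mixed infection look like reinfection.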